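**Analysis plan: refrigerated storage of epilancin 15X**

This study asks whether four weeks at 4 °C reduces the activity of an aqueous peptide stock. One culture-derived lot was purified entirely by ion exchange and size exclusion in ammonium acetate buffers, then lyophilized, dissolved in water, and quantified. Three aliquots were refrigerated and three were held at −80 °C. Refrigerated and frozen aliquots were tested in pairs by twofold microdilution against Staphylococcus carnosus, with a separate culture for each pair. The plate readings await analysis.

Analyze the MICs as measured, with no further treatment of the peptide. Epilancins purified with trifluoroacetic acid can appear too weak because they retain trifluoroacetate, and those preparations need at least three dryings from 2 mM HCl before testing. This lot was purified in ammonium acetate throughout, so that concern does not apply.

Plates will qualify if their growth controls are turbid and their sterility controls are clear. An analyst unaware of storage condition will assign each MIC as the lowest concentration without growth. Endpoints outside the tested range will be reported as bounds, and series with skipped wells will be flagged.

For each pair, we will calculate log₂(refrigerated MIC ÷ frozen MIC), using the concentration measured before storage. We will report all three values and their median. A consistent shift of two or more dilution steps will count as lost activity, whereas a lone one-step shift will be treated as assay variation. If no clear shift appears, we will state that none was detected, noting that twofold dilutions can miss modest losses.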